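# A labelling dose of anti-Ly6G raises cerebral blood flow in amyloid model mice, with no detected rise in wild-types

An antibody injected to label cells in a live animal can change what you are measuring, and do so unequally between groups. In anaesthetised APP^NL-G-F mice, an amyloid model of Alzheimer's disease, a 0.1 mg/kg intravenous dose of the neutrophil label anti-Ly6G raises cerebral blood flow within 1.5 hours. No rise is detected in wild-types. This happens at a dose that appears not to deplete neutrophils.

It is tempting to label every animal, measure flow and assume that any effect of the label cancels out. But identical injections cancel only if both groups respond alike. The model mice start with lower flow, so raising theirs alone narrows the gap. Wherever this happens, you are measuring a partly treated animal and underestimating its deficit. Steady flow in your wild-types is no reassurance. Neither is seeing labelled neutrophils still stuck in capillaries, because you cannot tell from those how many were stuck before the injection.

The likely reason is that the antibody weakens neutrophil adhesion to vessel walls, relieving capillary blocks, which are about ten times more common in the model. A nonspecific antibody effect, or flow drifting in the model mice during the recording, has not been ruled out.

Results differ between labs, so check this in your own model mice. Give some your anti-Ly6G dose and others an equal volume of vehicle, and compare the change in flow from pre-injection baseline over your usual imaging period. A larger rise with antibody means that labelling alters your measurement.

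The first remedy to try is to record resting flow before giving the antibody, or in an antibody-free cohort, and report the deficit from those recordings. This costs an extra recording or cohort, but it does not depend on which explanation is right.

The effect isn't established for other models, diseases, ages or doses, for awake mice, or for the number and duration of capillary blocks, so don't assume that those are either affected or safe. Labelling is no concern for flow recorded before injection or for tissue stained only after fixation.

By default, measure flow first and label afterwards. If you have only post-injection data, report the result as the deficit after anti-Ly6G, and say that it may underestimate the untreated deficit.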